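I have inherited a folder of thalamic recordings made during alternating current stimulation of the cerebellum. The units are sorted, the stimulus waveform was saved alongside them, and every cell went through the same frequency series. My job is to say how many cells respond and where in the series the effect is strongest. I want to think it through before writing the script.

I should score each cell twice at every frequency, with PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| on the spike phases θ, and let the larger decide whether it responds.

My reason is the folded cortex. Differently oriented Purkinje cells are probably excited on alternate half-cycles, so a downstream neuron can fire at two opposite phases. Those cancel in the ordinary phase-locking value but coincide after doubling. Since this tends to happen where stimulation works best, PLV1 alone could cost me both responders and the tuning peak.

What counts as significant? With N independent spikes, the maximum exceeds 2.3/√N about 1% of the time. I am testing several frequencies, so I'll start at a conservative 4.2/√N and vary it. Bursts could raise the chance level, which I'll check using false cycle lengths unrelated to the stimulus or its harmonics.

I also need every phase histogram, and I'll label significant responses bimodal only when PLV2 beats PLV1. Before believing those, I'll subtract a moving cycle-averaged artifact template and compare spike shapes across phases.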